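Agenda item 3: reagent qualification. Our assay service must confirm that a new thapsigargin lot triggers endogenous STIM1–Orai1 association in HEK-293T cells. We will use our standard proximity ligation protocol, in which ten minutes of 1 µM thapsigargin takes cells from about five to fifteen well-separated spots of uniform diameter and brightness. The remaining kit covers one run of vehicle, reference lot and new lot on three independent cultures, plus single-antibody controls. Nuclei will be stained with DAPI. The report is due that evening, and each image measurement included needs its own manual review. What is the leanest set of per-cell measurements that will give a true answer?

Every measurement we add costs us a manual review before the evening, so it has to catch something that counting spots would miss. We are relying on more association producing more countable spots, and there is a physical reason to question that. Store depletion gathers STIM1 and Orai1 into crowded junctions, where neighbouring amplification products could merge. The count could then level off or fall as association rose, and we would need area or integrated intensity to see the response, although labs differ on whether spots grow in size or number.

That would show up as larger, brighter or touching spots, though, and our protocol gives about fifteen well-separated spots of uniform size and brightness after stimulation. Could the new lot push us beyond that range? It seems unlikely, because 1 µM for ten minutes should already empty the stores almost completely. A weak lot would move us towards five spots, where counting is just as easy. Total area and intensity would simply repeat what the count tells us.

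We might also wonder about cell size, since a calcium rise can change cell shape. But ten minutes should barely alter how much STIM1 or Orai1 each cell contains, and dividing by a shrinking footprint could manufacture an increase. DAPI lets us identify cells and assign their spots without measuring nuclear size or brightness.

As for a misleading run, the single-antibody controls reveal nonspecific signal, while the reference lot separates a failed assay from a failed reagent. An expected threefold rise should be clear across three cultures, with each culture serving as one replicate.

We will measure only the number of proximity ligation spots per DAPI-identified cell, and we can be confident that this is enough. We pass the new lot if it raises the count over vehicle comparably to the reference, roughly threefold, across the three cultures.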